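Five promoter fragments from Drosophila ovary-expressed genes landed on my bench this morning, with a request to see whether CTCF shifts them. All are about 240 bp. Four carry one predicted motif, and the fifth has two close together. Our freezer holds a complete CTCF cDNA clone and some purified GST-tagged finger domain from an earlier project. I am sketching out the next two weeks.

Those aliquots would save time, but they cannot rule out a promoter. Some real sites shift with entire fly CTCF and show nothing with its eleven fingers, whether through lost contacts or poorer folding.

Week one therefore goes to moving the complete cDNA into a GST vector and purifying from E. coli. Enough active protein is achievable that way. I will inspect it for degradation, bearing in mind the predicted size of around 120 kDa.

In week two I will try all five probes with 200 ng, then vary the dose. My controls are a validated site, a nonspecific probe and unfused GST. I will write "unbound" only where the full-length dilution series shifts the validated site without shifting the promoter. If the controls are clean and only the long protein works, that promoter still counts as bound.

The freezer stock may help with the fifth probe, where it could resolve singly and doubly occupied DNA. To match 200 ng of full-length fusion, I need 200/120, or roughly 1.7 pmol, per reaction.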